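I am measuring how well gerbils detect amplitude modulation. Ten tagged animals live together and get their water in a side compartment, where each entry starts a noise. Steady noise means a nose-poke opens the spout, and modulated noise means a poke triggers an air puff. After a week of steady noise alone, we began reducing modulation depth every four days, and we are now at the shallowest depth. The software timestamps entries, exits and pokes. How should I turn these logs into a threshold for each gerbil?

The decision that matters most is which entries count as trials. A gerbil that runs in and straight out probably never meant to drink, yet it scores as withholding. Such entries push hits and false alarms toward one, shrinking d′ and raising the threshold. If a fifth of entries are like this, a true d′ of 1 reads as roughly 0.8 in an unbiased animal.

1. Make histograms of time in the compartment during the first week, separating entries with and without pokes. Look for a narrow, early, pokeless peak beside a broad drinking hump. If there is none, skip the exclusion.
2. Before scoring performance, set a cutoff that covers the early peak and has almost no pokes below it. Do not borrow a value, since timing varies between setups.
3. Drop all entries below it, for both sounds and regardless of poking. Retain longer stays without a poke.
4. For each gerbil and depth, calculate (pokeless entries + 0.5)/(entries + 1). Modulated entries give the hit rate H, and steady entries from the same four days give the false-alarm rate F.
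5. Calculate d′ = z(H) − z(F), where z is the inverse normal cumulative distribution, and interpolate the depth at which d′ equals 1. Follow the criterion, −[z(H) + z(F)]/2, as well, since animals withhold more as sounds become alike.
6. Repeat with neighbouring cutoffs and with no exclusion. Publish filtered and unfiltered thresholds together.
7. Compare the share dropped for each sound. An excess for modulated noise suggests that some quick exits were real avoidance, so the filtered threshold is also imperfect. Exclusion should mostly lower F, and a collapse in H is reason to distrust it.
8. Inspect poke latencies. Hesitation during modulated noise suggests detection that yes-or-no scoring misses.
9. Finish by presenting a deep modulation again. Recovery shows that the gerbils were still following the task.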